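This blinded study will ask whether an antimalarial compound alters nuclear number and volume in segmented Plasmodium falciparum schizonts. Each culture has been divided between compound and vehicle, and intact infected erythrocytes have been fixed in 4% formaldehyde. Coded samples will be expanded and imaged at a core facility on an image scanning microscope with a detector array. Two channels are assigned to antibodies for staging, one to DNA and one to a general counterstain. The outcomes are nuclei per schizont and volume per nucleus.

**Rationale.** Both outcomes require adjacent nuclei to be separated, which DAPI alone may fail to achieve. The counterstain will be DyLight 488 NHS ester in PBS with 3% bovine serum albumin (BSA), which delineates erythrocyte, parasite and nuclear membranes. Excluding BSA as a competing source of amines would forfeit those outlines and highlight protein-dense organelles.

**Preparation.** Samples will undergo standard anchoring, embedding, denaturation and expansion. Gels will be returned to PBS, blocked in 3% BSA for 30 minutes, probed with primary antibodies and washed. They will then receive the ester at 10 µg/mL, secondary antibodies and DAPI together in 3% BSA/PBS. Omitting BSA from this solution will count as a protocol failure, because blocking does not produce the outlines. Staining will last 2.5 hours at room temperature with gentle agitation in darkness, followed by three 10-minute washes in PBS with Tween-20 and re-expansion in water.

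**Pilot.** The technique has little validation and no known mechanism, so pieces of one gel will first be stained in each diluent. We will proceed if individual planes from the BSA piece show clear host, parasite and nuclear borders on this instrument. Brightness will not be a criterion, and we will not interpret the signal as lipid.

**Segmentation.** Stacks will have 0.2–0.3 µm spacing, with the diluent logged for every image. We will subtract the NHS channel from DAPI and construct surfaces by automatic thresholding. A blinded reviewer will check for joined nuclei, split nuclei and hollowed interiors. Whole-cell segmentation would need separate validation and is excluded.

**Reporting.** Volumes will be described as DNA-based and corrected as V/f³, where V is the expanded volume and f is that gel's measured linear expansion. Counts and volumes will be summarised per sample, and compound will be compared with vehicle within each culture.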